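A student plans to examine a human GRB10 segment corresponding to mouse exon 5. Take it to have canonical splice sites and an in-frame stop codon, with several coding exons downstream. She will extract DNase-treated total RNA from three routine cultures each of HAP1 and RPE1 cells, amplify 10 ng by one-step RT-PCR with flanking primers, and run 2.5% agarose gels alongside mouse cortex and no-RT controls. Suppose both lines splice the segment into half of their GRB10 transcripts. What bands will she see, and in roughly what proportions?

RT-PCR measures the RNA that survives, which depends on both splicing and decay. A stop codon more than about 50 nucleotides upstream of a remaining exon junction triggers nonsense-mediated decay. With several coding exons downstream, the included transcript is a good target, and both lines have this pathway.

She will therefore see a strong, shorter skipped band and a faint or invisible longer band, despite equal splicing. If decay lowers the included form roughly five- to tenfold, it will make up about 10–15% of the product. Mouse cortex should show the exon-containing band, and no-RT lanes should be blank. A few hours of cycloheximide, or UPF1 knockdown, should shift the human bands towards equality.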